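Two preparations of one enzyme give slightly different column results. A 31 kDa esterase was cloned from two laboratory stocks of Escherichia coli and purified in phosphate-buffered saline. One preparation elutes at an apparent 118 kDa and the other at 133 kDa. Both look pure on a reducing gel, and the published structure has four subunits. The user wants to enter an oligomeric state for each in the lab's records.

The usual response is to divide by 31, round both results to four and cite the structure. However, calibration alone can be off by about a quarter, and compact or dissociating assemblies read low. Either peak could conceal a hexamer or a rapidly exchanging mixture.

1. Sequence both clones and compare them with the published construct. A single strain-specific cysteine can alter assembly, although many proteins show no such effect.
2. Run gels with and without reductant. A reducible 62 kDa band may be the building block of a larger particle, so follow it with native masses with and without DTT.
3. Weigh the species directly, as this settles the question. Combine native mass spectrometry in volatile buffer with mass photometry at comparable concentrations. Expect 124 kDa for four chains and 186 kDa for six.
4. Repeat at several concentrations and times after dilution. Changing proportions indicate equilibrium, and unchanging mixtures suggest trapping.

Record each variant separately, with concentration, buffer and redox state. If only column data are available, enter the apparent mass and mark the stoichiometry provisional.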